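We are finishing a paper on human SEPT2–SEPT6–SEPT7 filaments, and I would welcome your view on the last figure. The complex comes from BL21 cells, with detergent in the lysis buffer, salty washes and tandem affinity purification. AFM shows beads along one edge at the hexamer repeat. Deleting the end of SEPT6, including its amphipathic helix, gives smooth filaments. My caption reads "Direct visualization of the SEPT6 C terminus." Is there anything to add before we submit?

Hold that caption until you have analyzed both complexes for lipid. Septins can apparently retain E. coli lipid through a purification like yours. If the SEPT6 end holds some, you would see beads at the hexamer repeat and lose them in the deletion, so your images fit either explanation. The case for septin lipid rests on imaging and deletions, which is why you need chemistry.

Start with chloroform–methanol extracts of wild type, mutant and buffer alone. Use thin-layer chromatography with standards for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and your detergent. Include a lipid-spiked sample and a dilution series so that an empty lane means something.

Meanwhile, review successive scans for beads that fuse or flatten into patches 4–5 nm high.

If lipid turns up, rinse the complex on resin with CHAPS, dialyze, and verify that the lipid is gone and the complex intact. Loss of the beads, followed by their return with added lipid, would strongly favor lipid. Keep a protein assignment if sensitive assays are negative and bead volume, corrected for tip broadening, stays near 1.2 nm³ per kDa of the domain.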